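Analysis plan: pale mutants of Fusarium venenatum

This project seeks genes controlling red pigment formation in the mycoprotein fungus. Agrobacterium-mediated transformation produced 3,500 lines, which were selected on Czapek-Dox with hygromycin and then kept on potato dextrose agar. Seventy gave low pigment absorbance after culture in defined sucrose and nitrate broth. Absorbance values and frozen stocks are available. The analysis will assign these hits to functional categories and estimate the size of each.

Auxotrophy will remain an open category. Czapek-Dox selection can recover deficient mutants, possibly because neighboring hyphae and bacteria feed them, although that mechanism is untested. The screen then concentrates them, since starved cultures yield little pigment. Their share of hits is collection frequency times probability of scoring, divided by hit rate, so our 2% rate allows up to fiftyfold enrichment.

1. Hits will be single-spored on rich medium and checked for bacteria.
2. Equal numbers of washed spores will be spotted separately on rich, antibiotic-free Czapek-Dox and screening media. Diameter and density will be compared with the parent's after a week.
3. Sucrose, glycerol, ethanol and acetate will be tested as sole carbon sources.
4. Growth only on rich medium will suggest auxotrophy, weakness everywhere a general defect, and carbon-specific failure a utilization defect.
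5. Candidates will receive amino acids, vitamins and nucleobases, pooled and then singly. Ammonium will replace nitrate to detect assimilation defects.
6. Biomass and pigment will be measured in screening broth with and without supplements.

We will report class counts and confirm genes by complementation.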